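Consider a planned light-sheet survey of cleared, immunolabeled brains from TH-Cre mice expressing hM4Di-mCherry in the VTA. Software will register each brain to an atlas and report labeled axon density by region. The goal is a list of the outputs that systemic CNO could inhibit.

A region scores positive when its axons carry enough tagged receptor to detect. Its input can be inhibited whenever the parent cell bodies carry receptor. The second condition does not require the first, so a low score cannot establish sparing. Indeed, in sections from such mice, unfused mCherry can label more striatum than the fusion.

It follows that projections need their own marker. Process several vector-matched, injection-matched mCherry brains identically, and count labeled VTA and nigral cells. If the populations differ, co-express a distinguishable filler with the receptor. If they match, list every region that either construct labels.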